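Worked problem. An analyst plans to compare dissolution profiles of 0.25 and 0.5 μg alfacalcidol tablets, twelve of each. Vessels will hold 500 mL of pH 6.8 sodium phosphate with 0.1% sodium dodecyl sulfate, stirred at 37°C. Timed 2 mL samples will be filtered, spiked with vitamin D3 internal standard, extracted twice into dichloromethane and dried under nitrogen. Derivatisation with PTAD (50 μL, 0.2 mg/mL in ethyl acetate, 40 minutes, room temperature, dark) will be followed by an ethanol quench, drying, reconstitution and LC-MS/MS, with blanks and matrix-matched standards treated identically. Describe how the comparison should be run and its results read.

Complete dissolution gives 0.5 or 1 ng/mL, so each 2 mL sample contains at most 1 or 2 ng of alfacalcidol, about 2.5 or 5 pmol. These concentrations are far too low for solubility in the surfactant medium to limit either strength.

The first question is whether PTAD could run out. Each tube receives 10 μg, about 57 nmol, a roughly ten-thousandfold excess over drug. Nanogram amounts of internal standard barely affect this, and each sample carries only 0.4% of a tablet's excipients. At about 1 mM, fresh PTAD should complete the cycloaddition within 40 minutes in a dry extract, and ethanol arrives only afterwards.

The surfactant is more abundant, at 2 mg or about 7 μmol per sample. However, dodecyl sulfate has no diene to compete for PTAD and should remain largely in the aqueous phase or at the interface. Any effect on extraction or ionisation is shared by the matrix-matched standards. Filter adsorption precedes the internal standard and so escapes its correction, but surfactant should limit this, and a filtered versus unfiltered standard would confirm recovery.

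The comparison can therefore run as planned, with identical stirring and sampling times, such as 5, 10, 15, 30, 45 and 60 minutes. Drug-to-standard ratios are converted to concentrations, corrected for withdrawals and expressed as percentages of each label claim. Profiles are similar if both exceed 85% by 15 minutes, or otherwise if f2 is at least 50, using at least three points, no more than one beyond 85%, and the usual variability limits. Equal fractional release will appear as twice the concentration for the higher strength.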